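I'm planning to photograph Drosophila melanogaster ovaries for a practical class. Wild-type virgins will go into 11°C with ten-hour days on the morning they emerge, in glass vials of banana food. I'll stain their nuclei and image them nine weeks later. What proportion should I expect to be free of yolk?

You're relying on one stimulus to hold a response for a long time, and organisms often adjust to whatever persists. Zebrafish larvae in a kinase inhibitor can recover the blocked activity despite daily dosing, possibly through feedback. Your constant cold may likewise lose its grip, leaving you with pictures of active ovaries captioned as dormant.

Expect only about half to be yolk-free. In these conditions, yolk appears in roughly half within two weeks, becomes scarcest around week three, and is back in half by weeks six to nine without warming. Strains differ, so dissect forty females at each of weeks 1, 2, 3, 4, 6 and 9, looking for stage 8 or later chambers. Take your photographs at the low point.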